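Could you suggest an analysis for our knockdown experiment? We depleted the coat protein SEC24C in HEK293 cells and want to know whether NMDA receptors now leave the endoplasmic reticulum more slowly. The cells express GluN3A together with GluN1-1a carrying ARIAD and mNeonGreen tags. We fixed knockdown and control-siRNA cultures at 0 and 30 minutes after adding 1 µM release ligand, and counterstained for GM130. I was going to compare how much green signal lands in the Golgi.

Your proposed comparison is appropriate. Golgi signal becomes a poor guide when cargo moves onward without concentrating there, as GluN1/GluN2A can, and that calls for surface staining at an hour. You are expressing GluN1/GluN3A, which is enriched in the Golgi at your chosen time, so use the coverslips you have.

1. Image every condition with identical, nonsaturating settings, aiming for 50 or more cells each from independent transfections.
2. Outline each cell and draw its Golgi mask from the GM130 channel alone. Make sure the knockdown has left a comparable structure to outline.
3. Subtract background, then calculate mean mNeonGreen intensity in the mask divided by the mean in the remainder of the cell.
4. Check that this ratio climbs between 0 and 30 minutes with control siRNA. Experience with these receptors varies among groups, so your own control matters most.
5. Analyze log ratios with siRNA and time as factors, accounting for transfection batch.

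A smaller climb after knockdown would indicate reduced Golgi arrival, consistent with slower export.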